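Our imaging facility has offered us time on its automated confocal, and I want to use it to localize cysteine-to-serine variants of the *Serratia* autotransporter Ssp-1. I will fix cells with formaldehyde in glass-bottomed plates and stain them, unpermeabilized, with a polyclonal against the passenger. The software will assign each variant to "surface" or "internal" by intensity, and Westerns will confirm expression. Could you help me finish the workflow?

Rename the low-intensity class "unresolved", because no threshold can separate an internal protein from an exposed one that your antibody misses. The second case occurs with IcsA in *Shigella flexneri*. Serine at either of its paired cysteines removes fixed-cell staining by at least one polyclonal, while export continues and that antibody's Western signal stays normal. This has not been established for Ssp-1, but it justifies taking unresolved variants through the following steps.

1. **Expose intact cells to protease.** Prepare unfixed variant and wild-type cells of one background at 10^9 cells/mL in PBS. Hold them at 37°C with or without proteinase K at 20 µg/mL.
2. **Stop promptly.** Add one volume of SDS sample buffer and transfer directly to 100°C for 15 minutes, so that the enzyme has little chance to attack proteins released by lysis.
3. **Validate the digest.** Blot for Ssp-1 and a protease-sensitive periplasmic protein. Vary the digestion until wild-type passenger is degraded and the periplasmic band is preserved in both strains. Every later call depends on this.
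4. **Examine the medium.** If wild-type Ssp-1 is shed under your growth conditions, filter and precipitate the supernatants and compare cleaved passenger on a blot.
5. **Otherwise, use a tag.** Place a triple FLAG near the passenger's C terminus and check that tagged wild type stains. Image fixed, unpermeabilized variants in two channels, with anti-FLAG and your polyclonal each diluted 1:100.

Reserve "internal" for a variant that withstands protease on intact cells, is digested after permeabilization, and gives no sign of export by shedding or tag. When a variant is digested like wild type and is also shed or FLAG-positive, override the software and record it as exported.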